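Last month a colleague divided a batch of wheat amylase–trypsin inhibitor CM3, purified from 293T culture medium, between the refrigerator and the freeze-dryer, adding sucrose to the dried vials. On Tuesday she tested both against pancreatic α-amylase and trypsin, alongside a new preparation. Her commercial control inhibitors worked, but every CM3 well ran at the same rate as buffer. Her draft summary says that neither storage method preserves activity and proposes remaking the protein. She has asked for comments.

The new preparation was just as inactive as the stored ones, so there was no baseline from which to measure a loss. This is unsurprising for CM3 made in human cells. Like 0.19, CM1 and CM3 expressed in Pichia, it can lack both activities in its family name. Her controls show that the assays work, but her data establish neither storage damage nor misfolding.

She should keep the samples and try α-glucosidase, which has the strongest support for this material, although that evidence is narrow. The sucrose must first be removed, since it can interfere. She can then preincubate CM3 dilutions with the yeast enzyme in pH 6.8 phosphate at 37 °C, add p-nitrophenyl-α-D-glucopyranoside at no more than Km, and monitor 405 nm. Blank-corrected rates give inhibition as 1 − (CM3 rate / matched buffer rate).

Provided that fresh protein shows a dose response, acarbose inhibits and a mock purification does not, she can report 100 × IC50(fresh) / IC50(stored). Because her fresh reference is a different batch, that percentage will also include batch variation.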